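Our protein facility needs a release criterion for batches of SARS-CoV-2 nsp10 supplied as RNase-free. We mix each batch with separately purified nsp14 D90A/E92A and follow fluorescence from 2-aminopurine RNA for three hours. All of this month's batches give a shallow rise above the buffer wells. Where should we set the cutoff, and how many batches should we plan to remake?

The usual rule rejects anything above the blank, but here it could discard clean nsp10 that is simply activating the mutant. Whether D90A/E92A retains activity is unsettled, with conflicting results between labs, so check yours.

Repeat the full read with each batch alone, the mutant alone, and their mixture, keeping concentrations equal. Reject batches whose solo signal exceeds enzyme-free RNA by more than your detection limit. A comparable rise from the mutant alone points to contamination of that stock. A rise confined to mixtures suggests residual catalysis or wild-type carryover and does not by itself justify remaking nsp10.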